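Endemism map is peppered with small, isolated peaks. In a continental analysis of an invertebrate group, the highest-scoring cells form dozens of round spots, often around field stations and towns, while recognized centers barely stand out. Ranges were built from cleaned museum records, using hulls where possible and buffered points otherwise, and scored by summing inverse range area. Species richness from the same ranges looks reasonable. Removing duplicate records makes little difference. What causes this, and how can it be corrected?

The likeliest cause is the buffered points. Species with only one or two localities get tiny circular ranges, and inverse area gives them enormous weight. A 10 km buffer covers about 314 km², so it scores over 300 times as much as a 100,000 km² hull. Many of these species are simply undercollected, and their records cluster where collectors work. Richness looks fine because each species counts once, and removing duplicates leaves the areas unchanged.

To confirm this, rerun with only the hull species, then separately with the buffer radius doubled. If the spots vanish in the first run, and widen and fade in the second, the buffers are responsible. Surviving peaks may come from tiny hulls around clustered records, or from synonyms and misspellings, so list the species contributing most to each.

I would correct it in this order:

1. Treat ranges consistently by buffering the hulls too, and put them all on an equal-area grid, starting with 50 or 100 km cells.
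2. Weight each species by 1/(A + c), where A is range area, starting with c = 60,000 km². A minimum area near the buffer size does little, because damping must reach the range sizes these species might really have.
3. Tune c, since that value is only a rule of thumb and poor dispersers may need less. Compare 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², and take the smallest at which the spots largely fade while small, well-documented centers persist. Too large a value approaches plain richness. Report which centers depend on the choice.
4. Have a specialist review the species driving the remaining peaks. Dropping all poorly recorded species would discard real narrow endemics, so keep them and flag the doubtful ones. Repeated collections at one site, with none in well-sampled surroundings, are good evidence of restriction.
5. Account for effort, which still biases the damped map, by counting collecting events per cell for the whole group. Either subsample to equal effort or compare scores with a null model that shuffles species among records while keeping each cell's record total.

If the data are too thin for this, publish the map for species with at least five distinct localities, noting that it underrepresents narrow endemics, and overlay the rest as survey priorities.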